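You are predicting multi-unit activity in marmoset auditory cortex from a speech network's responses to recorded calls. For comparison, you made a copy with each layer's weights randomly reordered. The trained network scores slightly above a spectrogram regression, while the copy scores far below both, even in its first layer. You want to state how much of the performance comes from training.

**Likely cause:** Reordering has probably destroyed stimulus information that an untrained network would retain, making training look too valuable. Default weights are usually small and pass on most of their input. Trained weights tend to be larger and may saturate units once scrambled.

**Fix:** Construct the architecture again with its default initialization, using several seeds. Load neither trained weights nor normalization statistics, and leave fixed preprocessing unchanged.

**Check:** Fit the same regression, with the same lags, to the network's own input. The new control's early layers should score about the same. If they fall far short, look for saturated or silent units. Falling below a better spectrogram than the network receives is not itself a fault.

**Report:** Give trained minus re-initialized as the training benefit. Show it beside your best spectrogram baseline, chosen on validation data from candidates including log-mel and a cochleagram. List re-initialized minus reordered separately, as the effect of the control.

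**Limits:** Direct evidence on this penalty is narrow, and saturation is unconfirmed. Its size depends on the sounds, so score both controls on your calls.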